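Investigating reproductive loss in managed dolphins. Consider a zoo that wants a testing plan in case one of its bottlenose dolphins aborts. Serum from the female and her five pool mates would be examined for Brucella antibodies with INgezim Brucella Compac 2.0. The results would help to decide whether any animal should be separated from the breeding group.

Dilute each serum 1:20 and retain the 40% cut-off. The livestock dilutions could send healthy animals into isolation, since about one in four zoo dolphins deemed brucellosis-free reacts at 1:5, and one in fifteen at 1:10. A twentyfold dilution abolishes these reactions without losing culture-positive striped dolphins, but a fortyfold dilution can conceal infection.

Will 1:20 find every infected dolphin? It probably finds most, with early cases the likeliest exceptions. Base decisions about separation on the 1:20 results, and sample the female again if she tests negative.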